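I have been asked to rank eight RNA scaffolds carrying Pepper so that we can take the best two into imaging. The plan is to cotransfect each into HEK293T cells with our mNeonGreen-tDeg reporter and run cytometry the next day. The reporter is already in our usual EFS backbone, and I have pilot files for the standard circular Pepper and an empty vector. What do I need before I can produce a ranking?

I need a reporter that is dark without Pepper, so I will open the empty-vector file first. EFS sounds moderate, but here it can apparently make protein faster than the cells degrade it. That leaves roughly twofold activation, which could make good and mediocre scaffolds look alike.

So the promoter comes before the ranking. I will build UbC and miniCMV versions, expecting roughly tenfold and sixfold activation. Weakest is not automatically best, because too little expression limits the signal. Each gets tested with and without standard Pepper, at comparable aptamer expression and at our readout time.

I will divide mean fluorescence with Pepper by mean fluorescence without it, noting whether I subtracted autofluorescence, which raises the ratio. The highest ratio with a nearly dark control and usable signal wins. If a correctly built reporter still glows, I will compare transcripts by qRT-PCR and go weaker.

Those expectations rest on limited evidence with a four-copy reporter at 24 hours, so my own comparison decides. Then I can rank the scaffolds.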